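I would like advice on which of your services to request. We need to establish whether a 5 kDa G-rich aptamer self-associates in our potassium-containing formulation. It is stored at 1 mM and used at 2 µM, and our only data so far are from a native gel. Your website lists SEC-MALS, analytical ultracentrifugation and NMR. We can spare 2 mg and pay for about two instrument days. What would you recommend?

I would request analytical ultracentrifugation, which can resolve monomer from oligomers in your formulation at 2 µM. Your gel alone won't settle this, because an aptamer this size may form a two-quartet monomer, and some loop topologies make these run alongside multimers, just behind the unfolded strand.

1. Spend day one on sedimentation velocity at about 2, 20 and 100 µM. A shift towards faster species with concentration indicates self-association.

2. Use day two to compare freshly diluted 1 mM stock with day-old and reannealed 2 µM samples, to see whether oligomers from storage persist in use.

This needs under 1 mg. Please send about 20 mL of matching buffer and list any excipients, since some absorb UV.

If the state at 1 mM matters most, use day two for diffusion NMR, which takes about 1 mg in a 3 mm tube. SEC-MALS is quicker, but dilution on the column can separate weak complexes.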